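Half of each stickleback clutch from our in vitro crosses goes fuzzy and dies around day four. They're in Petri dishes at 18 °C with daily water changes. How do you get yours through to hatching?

The fuzz is almost certainly water mould, which usually starts on unfertilised or dead eggs and spreads through the clump. Early sorting is the best cure.

1. Gently tease the clutch apart after the eggs have hardened, and spread about 30 to 50 per 90 mm dish, since eggs inside a clump run short of oxygen.
2. Check for cleavage three to four hours after fertilisation. Remove undeveloped eggs by the next morning, then pick out opaque ones daily.
3. Use clean, dechlorinated water with 3 to 5 g/L sea salt and about 0.5 to 1 mg/L methylene blue, dropping the blue before hatching.
4. Keep your 18 °C and daily changes, and move survivors to a fresh dish whenever mould appears. Expect hatching at around seven to nine days.

That cleavage check also tells you the cause. If only half divide, fix the cross: use freshly macerated testes from a well coloured male, strip females as soon as they're ripe, and add sperm before flooding the eggs. If nearly all divide and die later, suspect crowding or contamination.

If losses continue, suspend the eggs in a mesh-bottomed cup over a gentle airstone, which stands in for the male's fanning. Splitting one clutch between cup and dish will show whether it's worth switching.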